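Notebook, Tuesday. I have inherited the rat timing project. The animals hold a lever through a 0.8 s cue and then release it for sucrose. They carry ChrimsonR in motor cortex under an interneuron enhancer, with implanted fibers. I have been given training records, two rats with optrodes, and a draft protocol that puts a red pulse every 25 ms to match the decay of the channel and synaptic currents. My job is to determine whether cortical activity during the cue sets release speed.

The 25 ms spacing catches my eye, because it was calculated from time constants and never checked against firing. After ChrimsonR drives interneurons, cortex can stay quiet much longer than those constants predict. We could be pulsing about four times faster than necessary. If inhibition carries into the release, I would blame the cue period for a simple movement deficit.

I will try 100 ms spacing first, with 2 ms pulses at 2 mW. That guess comes from sparse mouse evidence, and our species and expression differ, so the optrode rats must decide it. I need them awake and matched to the others for expression time.

I will run 0.8 s trains at 5, 10, 20 and 40 Hz, about twenty times each, with four seconds before and several after. I want the lowest rate where suppressed units score close to one on 1 − (train firing / baseline firing), stay quiet between pulses, and recover quickly relative to the release. Failing that, I will vary power and width. I cannot count on a ramp to shorten recovery.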